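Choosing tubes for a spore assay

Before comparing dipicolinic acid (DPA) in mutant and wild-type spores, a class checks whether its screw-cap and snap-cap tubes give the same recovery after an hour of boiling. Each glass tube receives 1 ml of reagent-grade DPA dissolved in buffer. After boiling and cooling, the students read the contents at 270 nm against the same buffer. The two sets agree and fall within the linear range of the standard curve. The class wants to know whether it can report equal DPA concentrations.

The customary approach is to convert A270 against buffer directly into DPA, and its weakness is that other compounds absorb at the same wavelength. That matters when the liquid comes from spores, which can contribute nucleotides and proteins in amounts that differ between strains and preparations. A mutant with hardly any DPA can then read high even unheated. Such extracts call for an unboiled control from each preparation and confirmation by terbium fluorescence.

These tubes, however, hold only pure DPA and buffer. There is no biological material to supply a background, and the blank contains everything in the sample except the substance being measured. Direct absorbance is therefore appropriate, and neither extra measurement is needed.

Zero the instrument on buffer, fit a line to the standards, and calculate concentration = (A270 − intercept) / slope. Average the replicates for each kind of tube and compare the difference with their scatter. Dividing by the starting concentration gives the apparent recovery. Here, matching readings do mean matching DPA concentrations, within the precision of the measurement.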